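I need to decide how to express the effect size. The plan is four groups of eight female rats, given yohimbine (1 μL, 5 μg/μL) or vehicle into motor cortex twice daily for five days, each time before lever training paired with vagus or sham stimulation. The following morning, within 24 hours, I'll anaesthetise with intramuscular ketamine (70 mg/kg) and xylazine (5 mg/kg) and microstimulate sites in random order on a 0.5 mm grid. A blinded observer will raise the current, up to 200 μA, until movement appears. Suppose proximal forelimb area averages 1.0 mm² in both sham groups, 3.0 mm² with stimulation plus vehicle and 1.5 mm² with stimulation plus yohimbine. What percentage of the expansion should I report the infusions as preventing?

Let's write the four means in a square and measure each stimulated group against its own sham. With vehicle, stimulation adds 3.0 minus 1.0, or 2.0 mm². With yohimbine, it adds 1.5 minus 1.0, or 0.5 mm².

Before dividing, we should ask whether mapping treats both pairs alike. Xylazine is an α2 agonist and yohimbine an α2 antagonist, so leftover drug, or receptor changes after ten infusions, could alter excitability under anaesthesia and change how many sites respond below 200 μA.

How large would that effect have to be? Each grid site represents 0.25 mm², so the missing 1.5 mm² is about six of twelve proximal forelimb sites per rat. A shift in excitability that removed half the responsive sites should also show in the yohimbine sham rats, which had the same infusions and anaesthetic. Yet both sham groups average 1.0 mm², about four sites, with room to move either way. We would need an artefact that selectively hid newly recruited sites. That is conceivable, but nothing here points to it, and the dose is small and local, with overnight clearance before mapping. The thresholds and total map areas you will already have provide a further check.

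So we report that yohimbine infusion prevented 75% of the stimulation-induced expansion, calculated as (2.0 − 0.5)/2.0. Comparing 1.5 directly with 3.0 gives 50%, but that includes the baseline area and answers a different question. I would write: "Yohimbine infusion reduced the stimulation-induced increase in proximal forelimb area from 2.0 to 0.5 mm², a 75% reduction." Alongside it, we give the absolute interaction effect of 1.5 mm² with its confidence interval.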